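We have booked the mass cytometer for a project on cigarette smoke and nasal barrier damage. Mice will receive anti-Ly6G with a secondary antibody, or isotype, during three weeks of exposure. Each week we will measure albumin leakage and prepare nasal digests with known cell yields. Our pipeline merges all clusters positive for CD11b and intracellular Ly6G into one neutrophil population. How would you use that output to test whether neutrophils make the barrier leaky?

Include a metal-tagged Siglec-F antibody and keep positive and negative neutrophil clusters apart. Long courses of your treatment may deplete the positive cells more reliably, and merging would obscure whose contribution you had tested.

Multiply each subset's fraction of live cells by the live-cell yield. Then report its depletion every week as 100 × (1 − average treated number / average concurrent control number). Continued leakage leaves any surviving subset under suspicion.

Findings on this are sparse and mixed, so compare the two time courses to see whether they diverge under smoke.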